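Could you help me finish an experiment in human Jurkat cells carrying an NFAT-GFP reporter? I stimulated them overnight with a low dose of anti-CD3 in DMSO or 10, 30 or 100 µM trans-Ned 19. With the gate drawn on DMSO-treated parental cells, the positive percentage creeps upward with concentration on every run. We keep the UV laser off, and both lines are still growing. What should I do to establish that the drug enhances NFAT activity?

Repeat the titration with parental cells at every concentration, and give each dose its own gate. Trans-Ned 19 is fluorescent, and its signal can reach the GFP detector even with the UV laser off. Negative cells then drift over the DMSO cutoff. More drug causes more drift on every run, so your consistent trend is unresolved for now.

1. Plate parental and reporter cells side by side in DMSO and in 10, 30 and 100 µM drug. Give both lines the same anti-CD3 stimulation, exposure time and washes.
2. Acquire everything at identical settings. Leave the UV laser and its channels unused, and inspect treated parental cells in all remaining detectors, including the one for viability.
3. For each dose, find the 99.5th percentile of GFP-channel signal in live, single parental cells.
4. Use that value only for reporter cells at the same dose. The 30 µM parental sample, for example, gates the 30 µM reporter sample. This step matters most.
5. As a check, put the DMSO gate on each treated parental sample and call the fraction above it f. If f climbs as much as your reporter percentage, background could account for the trend. Calculate (observed − f)/(1 − f), where observed is the reporter fraction above the DMSO gate. Provided true positives clear that gate, this should roughly match step 4.
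6. For intensity, subtract the same-dose parental median on a linear scale, since the drug brightens positive cells too.
7. If an increase remains, test it with a separate readout, such as NFAT luciferase, and with the antagonist BZ194 at roughly tenfold higher concentrations. Track division as well, because high doses of trans-Ned 19 can suppress it.

The evidence for this green signal comes from one laboratory, and there is no standard correction factor. If your parental cells show no shift at any dose, you can keep a single gate.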